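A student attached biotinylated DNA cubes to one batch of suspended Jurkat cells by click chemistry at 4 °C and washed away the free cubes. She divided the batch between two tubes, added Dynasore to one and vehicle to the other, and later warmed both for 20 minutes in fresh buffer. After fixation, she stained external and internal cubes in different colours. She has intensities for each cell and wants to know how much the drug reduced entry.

A particle must attach before it can enter. If there is little degradation or recycling, the internal signal is therefore a × B × f, where a is the signal per particle, B is the number attached per cell, and f is the fraction that enters.

Dividing the treated signal by the vehicle signal in the same channel cancels a:

I = (treated B / vehicle B) × (treated f / vehicle f).

When cells meet an inhibitor before they meet the particles, the first factor can fall below one, even with synthetic anchors. Surface and internal signals then both drop, and lost binding has to be accounted for before I says anything about entry.

Here, however, the cubes were attached to a single batch before any drug was added. Free cubes were removed, so neither tube could load more. Both tubes began with the same B, the first factor equals one, and the expression becomes:

I = treated f / vehicle f.

The ordinary comparison of internal signals is therefore the right one, and she can proceed as usual.

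1. Subtract the background of stained, cube-free cells from each internal measurement.
2. Average the corrected signal per cell for each tube.
3. Divide the Dynasore mean by the vehicle mean to obtain I.
4. Report 100 × (1 − I) as the percentage reduction in entry over 20 minutes.
5. Repeat with independent batches to estimate the uncertainty.

The same reasoning predicts the external signal. The number of cubes left outside is about B × (1 − f). With B fixed, a smaller f leaves more on the membrane, so an effective inhibitor should give a brighter surface than vehicle does. She can read such a rise as cubes held outside, and she needs no correction for binding.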